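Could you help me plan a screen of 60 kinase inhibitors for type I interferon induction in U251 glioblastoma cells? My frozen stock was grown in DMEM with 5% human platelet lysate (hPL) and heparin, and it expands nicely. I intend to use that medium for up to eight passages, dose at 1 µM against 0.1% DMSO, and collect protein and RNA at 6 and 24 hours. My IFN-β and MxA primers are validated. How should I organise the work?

Change the medium before you screen. hPL can activate IRF3 and STAT1 and induce IFN-β and MxA, so your DMSO wells may start out stimulated and conceal hits. Dropping to 2.5% does not abolish the signalling. Growth in hPL can also falter by about passage five.

Thaw as usual, then divide the first passage between hPL and 10% fetal bovine serum (FBS) without heparin. Allow two or three passages, although that interval is a guess.

Because the evidence is limited to one line and one product, compare your own unstimulated cells in hPL, FBS and FBS plus heparin. Use three independent cultures at equal density, harvested at 6 and 24 hours. Blot phospho-STAT1, total STAT1 and a loading control. Calculate IFN-β and MxA as 2^(−ΔΔCt), always against the FBS vehicle, or the baseline shift will disappear.

Proceed when the FBS baseline stays low, added interferon raises phospho-STAT1 and MxA, and transfected poly(I:C) induces IFN-β. If it stays high, adapt longer or obtain stock never grown in hPL. Bank the cells and screen in one FBS lot with matched DMSO.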